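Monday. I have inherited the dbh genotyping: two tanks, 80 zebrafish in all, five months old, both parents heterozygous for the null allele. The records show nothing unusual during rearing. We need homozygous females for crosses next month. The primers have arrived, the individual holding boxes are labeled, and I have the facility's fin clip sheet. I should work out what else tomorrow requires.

The sheet calls for 0.16 mg/ml tricaine, and that is the line I must change. Adult dbh homozygotes often die after that dose but come through 0.08 mg/ml. I expect about 20, and I cannot recognize them by eye, so fish number one gets half strength along with everyone else. A few good recoveries at full strength would only falsely reassure me, given that three in four are not homozygotes.

For 250 ml I need 0.08 × 250 / 4 = 5 ml of buffered 4 mg/ml stock, plus 245 ml of system water.

I will take them individually and cut when balance and pinch response are gone but the gills still beat evenly. Slow fish get more time. Any that stay responsive go back unclipped until I have asked the vet. Afterward they go straight into fresh water, with checks that afternoon and Wednesday morning.

Only one lab's experience supports this dose, so I will genotype any losses. I also want spare females, since homozygotes sometimes die around spawning.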